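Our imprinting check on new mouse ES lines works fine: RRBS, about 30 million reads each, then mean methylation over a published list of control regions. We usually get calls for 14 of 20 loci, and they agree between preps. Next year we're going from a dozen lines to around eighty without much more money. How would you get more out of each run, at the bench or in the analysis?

I would switch the routine check to targeted bisulfite amplicon sequencing. Your RRBS is working, but almost all its reads fall outside the regions you score. The six missing loci are probably poorly represented in the size-selected MspI fragments, so amplicons could recover those too.

Design one or two amplicons of 150 to 300 bp per region, each covering at least five CpGs, with primers avoiding CpGs and strain SNPs. Convert 200 to 500 ng per line, amplify in a few small primer pools, and add dual indexes in a short second PCR. Aim for 1,000 to 2,000 reads per amplicon. Eighty lines with thirty amplicons then need about five million read pairs, which fits one standard MiSeq run with 15 to 20% PhiX for base diversity.

Validate on your existing dozen lines, where you already know the answer. Include normal somatic tissue, which should read near 50%, and mixtures of methylated and unmethylated DNA, since amplification bias is the main weakness. If the lines are hybrids, place strain SNPs inside the amplicons to score each allele separately.

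Staying with RRBS makes more sense if you also use the genome-wide data. In that case, downsample existing runs to 5, 10 and 15 million reads and find where calls start to drop out, then multiplex accordingly. Sum methylated and total counts across each region instead of demanding high coverage at every CpG, which often rescues marginal loci. If only a handful of loci decide whether you keep a line, pyrosequencing those is simpler still.

Look at the missing six in a browser as well, because reads lost to filtering are recoverable, while absent fragments won't appear with more depth. Include 1 to 2 kb flanks and gaps between intervals at the same locus, since published boundaries occasionally exclude the covered part of an imprint. Merge or extend only where adjoining CpGs read near 50% in normal lines and lose methylation in lines lacking the imprint. Confirm with independent lines or allele-specific reads, then fix those boundaries for all samples and report original and revised scores.

Whichever you choose, deplete feeders and record passage and medium at harvest. Feeder DNA pulls values toward normal, and prolonged 2i culture erodes imprints, with female lines especially vulnerable.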